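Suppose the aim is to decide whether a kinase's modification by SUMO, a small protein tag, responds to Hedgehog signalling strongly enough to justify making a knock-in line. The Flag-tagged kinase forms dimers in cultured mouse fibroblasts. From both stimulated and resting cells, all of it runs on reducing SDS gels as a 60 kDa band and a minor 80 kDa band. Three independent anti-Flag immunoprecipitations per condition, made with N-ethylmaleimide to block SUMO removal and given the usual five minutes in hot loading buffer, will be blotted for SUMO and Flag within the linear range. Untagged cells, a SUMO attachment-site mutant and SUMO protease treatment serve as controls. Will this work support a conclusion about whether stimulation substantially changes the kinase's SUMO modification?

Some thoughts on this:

A shift from 60 to 80 kDa fits one attached SUMO, which adds about 15 to 20 kDa on a gel. The useful quantity is then the share of kinase in the upper band, and I need that share to survive the journey from cell to membrane.

SUMO proteases remain active after lysis and could erase a difference within minutes. They depend on a catalytic cysteine, however, and N-ethylmaleimide blocks it irreversibly. It also disables the cysteine-dependent enzymes that attach SUMO, so both removal and addition should stop. Five minutes in hot loading buffer will not appreciably break the isopeptide bond holding SUMO to lysine.

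Dimerisation makes me wonder whether the signal could belong to a partner brought down with the kinase. Hot, reducing SDS separates ordinary dimers, and a surviving pair would run near 120 kDa, where there is no kinase. An unrelated SUMO-bearing protein at 80 kDa would not explain a Flag-reactive band that disappears with both the attachment-site mutation and protease treatment. Untagged cells will expose antibody chains and anything sticking to the beads.

Heating can also aggregate some proteins, stranding them in the well, and stimulation could in principle move the kinase into long SUMO chains. Either would make the 80 kDa band an incomplete measure. But all the kinase runs in the same two bands in both conditions, so I have no reason to suspect a missing pool.

Finally, Hedgehog might alter kinase abundance, or recovery might vary between tubes. Normalising to Flag within the linear range handles both. Three independent preparations could miss a subtle shift, but should reveal a change of twofold or so with ordinary blot variability, and a large effect is what would justify a knock-in.

Yes, I am fairly confident that this work will support a conclusion about whether stimulation substantially changes the tagged kinase's SUMO modification in these fibroblasts. Go ahead as planned.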